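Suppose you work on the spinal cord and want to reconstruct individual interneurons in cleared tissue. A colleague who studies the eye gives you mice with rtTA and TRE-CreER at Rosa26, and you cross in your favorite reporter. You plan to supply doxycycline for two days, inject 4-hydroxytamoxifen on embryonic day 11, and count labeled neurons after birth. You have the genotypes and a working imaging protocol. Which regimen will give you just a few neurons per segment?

Your first experiment should compare doxycycline start dates. Two days sounds like ample time to make a protein, but that assumes the promoter can still respond. A Tet promoter that goes unused in the early embryo can shut down, probably epigenetically. Then you can inject as much 4-hydroxytamoxifen as you like, and there will be almost no CreER waiting for it.

For retinal labeling with these alleles, the useful start is embryonic day 2 to 4. We cannot assume that window holds in spinal cord, so test it. Count from the plug, and start some dams on day 3 and others on day 9. Give both groups 1 mg/mL in their water through day 12, with identical injections on day 11. Add doxycycline-only litters for background, and positive controls that get doxycycline from conception plus the injection.

If only the early start works, fix that schedule, and then titrate 4-hydroxytamoxifen for your own reporter. And remember that this concerns Tet control. An ordinary CreER line has no such doxycycline window.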